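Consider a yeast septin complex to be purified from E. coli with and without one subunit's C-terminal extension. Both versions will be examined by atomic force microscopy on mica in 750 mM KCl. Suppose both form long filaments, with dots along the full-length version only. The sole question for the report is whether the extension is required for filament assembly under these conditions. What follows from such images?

Start with how the image arises. The tip records the height of whatever lies on the mica, so the full-length image contains the filament core, the extension and anything attached to the extension. The mutant image lacks the last two together.

It follows that the difference between the images cannot be divided into domain and cargo. This becomes a problem when someone names a vanished dot as the deleted domain, particularly as the dots on one yeast septin complex are probably bacterial lipid. Such a claim would call for extracting both constructs and testing for lipid and detergent.

Now take the claim actually being made. If the extension were required for assembly, a complex without it would form no filaments. By supposition, it does form them. Let the dots be protein, lipid or detergent in turn, and the mutant filaments are there in every case. The dots' composition never enters the argument, so a lipid assay could not change the answer.

Report that the extension is dispensable for filament assembly on mica in 750 mM KCl.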